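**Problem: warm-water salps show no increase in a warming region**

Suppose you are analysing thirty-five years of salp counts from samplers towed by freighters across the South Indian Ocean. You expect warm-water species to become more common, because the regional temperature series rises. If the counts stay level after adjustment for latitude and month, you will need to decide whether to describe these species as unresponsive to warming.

**What to suspect.** The sampled water may not have warmed. In long ship-towed records from the open North Atlantic, sampled locations can hold steady or cool while their province warms, even after those adjustments. The difference can equal or exceed the full warming signal. For the South Indian Ocean, assume neither a match nor a mismatch.

**What to check.**

1. Choose a province that is not largely ice-covered and does not extend far beyond the routes.
2. From one monthly 1° temperature product, take both the cell-months you sampled and the entire provincial grid.
3. Fit temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error to each.
4. Compare b and its 95% interval between fits. Ignore any constant offset, which cannot change a trend.

**What to report.** If the slopes agree, say that counts stayed level despite warming at the regional rate. If they differ, report level counts in the samples beside the sampled temperature slope, and withhold the claim that the province's salps are unresponsive.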